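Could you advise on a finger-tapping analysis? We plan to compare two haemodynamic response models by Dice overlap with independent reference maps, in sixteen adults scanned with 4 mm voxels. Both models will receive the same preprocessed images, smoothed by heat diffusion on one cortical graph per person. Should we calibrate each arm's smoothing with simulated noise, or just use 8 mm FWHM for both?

Your design resembles ones in which a score responds to something besides the quality being judged. That misleads when the groups differ in the extra quantity. In fungus-infected Arabidopsis, for example, the least stunted families can carry the most fungus, probably because development speed affects both measures.

In smoothing comparisons, the extra quantity is the amount of averaging. At equal FWHM, a cortical graph pools fewer voxels than a volumetric Gaussian, particularly with voxels as coarse as yours, and can win on Dice by smoothing less.

But your two arms share their images and graph. Each voxel is averaged with the same neighbours, using the same weights, so a noise calibration would return the same number twice. Use 8 mm for both, fit the two models, and compare Dice within each person.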